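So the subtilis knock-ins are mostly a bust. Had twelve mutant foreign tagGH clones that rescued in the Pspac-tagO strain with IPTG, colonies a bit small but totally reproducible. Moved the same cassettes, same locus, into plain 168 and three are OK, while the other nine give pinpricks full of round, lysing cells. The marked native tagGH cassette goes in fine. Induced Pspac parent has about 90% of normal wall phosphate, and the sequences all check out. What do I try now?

Try turning TagO down in 168. Your nine are probably weak transporters that cope only when Pspac limits precursor supply. At native flux, stranded intermediates would tie up undecaprenyl phosphate and starve peptidoglycan synthesis, hence the round, lysing cells. The 90% wall phosphate doesn't exclude this, because it measures accumulated polymer rather than export headroom.

- For the quickest test, plate fresh transformations on low tunicamycin, roughly 0, 0.01, 0.03, 0.1 and 0.3 µg/ml, alongside the native cassette. Low doses preferentially inhibit TagO, so a window of better growth supports overload.
- To confirm, add native-promoter tagO at a spare locus in the original Pspac clones. It should hurt the nine and spare the three.
- If neither changes anything, suspect a suppressor in the Pspac parent. Move Pspac-tagO into fresh 168, retest, and sequence the parent's genome if rescue disappears.

Meanwhile, take the three good ones forward, checking shape, growth and wall phosphate in two independent transformants each. If you need the others, raise their expression or evolve them again with native tagO and a depletable native tagGH. They're also still usable as partial-function alleles in the Pspac strain.

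Adding 20 mM magnesium may help sick strains through construction, but leave it out for scoring. Avoid propagating the pinpricks, since you'll select suppressors.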